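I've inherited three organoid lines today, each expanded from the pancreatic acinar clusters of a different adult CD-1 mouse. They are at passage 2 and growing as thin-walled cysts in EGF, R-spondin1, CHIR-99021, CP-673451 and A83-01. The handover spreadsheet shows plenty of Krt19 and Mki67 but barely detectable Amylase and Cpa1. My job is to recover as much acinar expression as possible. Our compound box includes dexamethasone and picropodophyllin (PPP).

The decision that matters most is when to stop those two drugs. My instinct is to leave dexamethasone in because it promotes acinar differentiation, and to save PPP for finishing. That would put both where they do harm. They get redifferentiation started, but past day 4 dexamethasone holds down Amylase and Cpa1, and PPP holds down Amylase at least. The big induction comes once they are gone. Staying in maintenance medium won't restore the cells either.

I'll start now, since recovery weakens with passage.

First, I'll make Advanced DMEM/F12 with B-27, HEPES, GlutaMAX and 1 mM each of N-acetylcysteine and nicotinamide, leaving out EGF. I particularly mustn't forget the nicotinamide. I'll complete this base with CHIR-99021 at 4 µM, DAPT at 5 µM, CP-673451 at 0.25 µM, and JNK-IN-8, IDE1, DMH1 and tofacitinib at 2 µM apiece.

Next come the day 0 and day 2 feeds, which get 10 µM dexamethasone and 0.2 µM PPP together.

On day 4, I'll take off all the medium and put on base without either drug. I'll do that again on day 6 and harvest on day 8.

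For each mouse, I also want wells that never see the pair and wells that keep it throughout, with RNA from days 0, 4 and 8. Fkbp5, Tsc22d3 and Sgk1 at the midpoint will tell me whether the dexamethasone worked. I'll rank the conditions on Amylase and Cpa1. Krt19 and Mki67 should drop even under continuous dosing, so relying on them could fool me. Grape-like compaction and amylase release after ceruletide will be my supporting checks.

I should promise only partial recovery. The evidence behind this timing is narrow, and four days may not be the optimum, so I'll report the benefit separately for each line.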